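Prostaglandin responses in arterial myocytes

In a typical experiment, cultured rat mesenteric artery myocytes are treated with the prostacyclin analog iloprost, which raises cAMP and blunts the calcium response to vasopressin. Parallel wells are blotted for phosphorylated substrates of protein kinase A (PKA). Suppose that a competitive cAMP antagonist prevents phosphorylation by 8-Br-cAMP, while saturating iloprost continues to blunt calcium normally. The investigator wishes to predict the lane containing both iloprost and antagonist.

The quick answer, that the lane will match iloprost alone, credits the blot with a reserve that may belong only to calcium regulation. One small, saturated PKA pool can sustain a function while phosphorylation declines elsewhere in the cell. The better prediction is a lane intermediate between basal and fully stimulated. For the same reason, a fainter lane need not mean lost function.

Testing begins with matched agonist curves for cAMP, phosphorylation and calcium suppression. Reserve is judged for each separately, because even a hundredfold gap between the cAMP and functional curves does not locate the phosphorylation curve.

The central measurement compares iloprost and 8-Br-cAMP at doses producing similar bands. If A is the increase over basal without antagonist and B is the increase with it, inhibition equals 1 − B/A. When this approaches one for 8-Br-cAMP, a smaller but real value is expected for iloprost.

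That order can reverse with an inhibitor acting at the ATP site, so the comparison is repeated with H89. Its effects on other kinases make confirmation with the peptide PKI and an inactive control necessary. Delivery must be demonstrated by blot and may require viral expression.

Function is then examined over full curves, with both the maximum and ΔpIC50 (control minus inhibited) reported. The fold shift is 10^ΔpIC50. A cAMP antagonist may cause a roughly threefold shift that saturating agonist conceals, while H89 and PKI can depress the maximum.

Finally, adenylyl cyclase is inhibited at submaximal agonist doses. Well-mixed cAMP, roughly proportional to dose, predicts a shift of 1/f, where f is the fraction of synthesis remaining. Absence of a shift suggests local saturation. Resistant cyclase is checked by confirming that cAMP and phosphorylation decline and testing whether a receptor generating less cAMP is more susceptible.

Support for these patterns is narrow, and local saturation is inferred. Each preparation needs its own curves, since a function with little reserve may mirror the blot.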